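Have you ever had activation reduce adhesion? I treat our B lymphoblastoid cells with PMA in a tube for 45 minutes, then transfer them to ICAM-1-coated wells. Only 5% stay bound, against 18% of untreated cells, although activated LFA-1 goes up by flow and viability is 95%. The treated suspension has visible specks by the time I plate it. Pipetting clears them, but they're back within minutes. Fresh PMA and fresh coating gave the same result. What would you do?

Activation can lower measured adhesion, and those specks point to homotypic aggregation. B lymphoblastoid cells carry both LFA-1 and ICAM-1, so 45 minutes with PMA in a tube lets them bind each other. The clumps barely touch the coating and wash off whole.

I'd activate them on the plate instead. Add a well-dispersed suspension at about 20,000–30,000 cells per well of a 96-well plate, spin at roughly 50 g for a minute, then gently add PMA to 20–50 ng/mL. Incubate for 15–20 minutes at 37°C and wash gently with warm buffer containing calcium and magnesium. Run your tube protocol alongside, and photograph before washing to see whether you have single, spreading cells or loose clumps.

To confirm the cause, add a blocking CD11a or CD18 antibody to one tube before PMA. The specks should largely fail to form. Keep that tube as a specificity control, since the antibody will block plate binding too.

If single cells still bind poorly, try a 5, 15 and 45 minute time course, since adhesion may peak early. If clumping persists, halve the density, or preblock the cells' ICAM-1 and wash away free antibody before plating. Include BSA-only wells for background and 1 mM manganese in phosphate-free HEPES saline, added in the well, as a positive control.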